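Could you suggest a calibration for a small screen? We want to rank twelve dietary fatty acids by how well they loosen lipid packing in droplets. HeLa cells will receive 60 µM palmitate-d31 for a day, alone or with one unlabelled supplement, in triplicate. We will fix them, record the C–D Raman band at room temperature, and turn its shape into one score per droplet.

Your ranking depends on distance from a control that lies at one extreme. Whenever a scale fails to reach such an extreme, different samples pile up at its last usable point, and the early part of any response disappears.

Your extreme is the palmitate-only droplet, whose chains are highly ordered. The natural standards to reach for, palmitic acid-d31 blended with oleic acid, don't reproduce its band, probably because the two mix incompletely. Using only the liquid blends would leave the control off the scale, so a mildly effective supplement could be discarded as inactive.

Build the score on two phospholipids, DPPC-d62 and unlabelled DOPC. As a matter of observation, their mixtures match nearly the full range in these cells, with palmitate-loaded droplets close to pure DPPC-d62. Prepare DOPC/DPPC-d62 ratios from 0 to 8 at intervals of 0.5 in chloroform, dry them on calcium fluoride, and confirm that each spot is uniform. Crop the spectra to 2000–2300 cm⁻¹, remove the slope, normalize, and interpolate between ratios. Fit each droplet with background and baseline terms, and use its fitted ratio as an index of order. Controls should fall near 0, and supplements that differ only slightly near 8 should count as tied.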